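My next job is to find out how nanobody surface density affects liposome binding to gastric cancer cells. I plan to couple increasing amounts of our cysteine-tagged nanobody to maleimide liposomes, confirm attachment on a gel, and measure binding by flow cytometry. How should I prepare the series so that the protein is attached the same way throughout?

Each density point comes from freeing cysteines with TCEP and letting maleimide lipids capture them. Fifteen minutes at room temperature, followed by 8 mol% maleimide, can create a surprisingly heavy product, likely because the internal disulfide opens and gains lipids too. I can't assume ours will behave like the single nanobody behind that unquantified pattern, so I'll inspect every preparation by SDS-PAGE against free protein. To limit the heavy form, I'll reduce for just 5 minutes at room temperature and build the series on 4 mol% maleimide-PEG-DSPE plus 4 mol% methoxy-PEG-DSPE.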